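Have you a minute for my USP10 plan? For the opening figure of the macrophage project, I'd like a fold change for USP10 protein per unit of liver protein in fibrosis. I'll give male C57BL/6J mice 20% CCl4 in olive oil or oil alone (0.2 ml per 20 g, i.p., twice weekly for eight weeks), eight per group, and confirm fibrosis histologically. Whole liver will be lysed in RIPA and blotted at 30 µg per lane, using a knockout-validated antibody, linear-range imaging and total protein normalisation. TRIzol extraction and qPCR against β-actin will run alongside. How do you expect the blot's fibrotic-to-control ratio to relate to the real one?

I started with where a USP10 molecule in your lysate would have lived. Most likely it was in a hepatocyte, since those supply most liver protein, so a large change in macrophages could barely move your band. That would matter for a macrophage-specific claim, but you've asked for USP10 per unit of liver protein. Hepatocytes and infiltrating cells both properly belong in that number.

Then I considered what its cell experiences before harvest. Each CCl4 dose brings a burst of centrilobular damage, followed by inflammation and repair over several days, so a liver taken the next morning is acutely injured as well as fibrotic. The blot would measure that state faithfully, but fix and report the interval, with around three days being reasonable if you want less acute injury. After excision, the cell becomes ischaemic within minutes. Phosphorylation changes that quickly, but total USP10 should hold with prompt freezing and cold lysis with protease inhibitors.

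Finally, the molecule has to reach the lane. USP10 is largely cytoplasmic and should dissolve well in RIPA in both groups, whereas cross-linked collagen stays in the pellet. Your fibrotic lysate therefore omits slightly more of the total protein, nudging the ratio upward. To inflate it by 25%, an extra fifth of liver protein would have to be left behind. The additional scar in this model is roughly a few percent of liver protein, so the bias should sit within blot scatter.

I expect your blot's ratio to be about equal to the real whole-liver ratio, given the validated antibody, linear imaging and total protein normalisation. Label it as whole-liver USP10 and go ahead. If the qPCR fold change comes out lower, that needn't undermine the blot, because β-actin transcripts can rise in fibrosis and your protein ratio doesn't depend on them.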